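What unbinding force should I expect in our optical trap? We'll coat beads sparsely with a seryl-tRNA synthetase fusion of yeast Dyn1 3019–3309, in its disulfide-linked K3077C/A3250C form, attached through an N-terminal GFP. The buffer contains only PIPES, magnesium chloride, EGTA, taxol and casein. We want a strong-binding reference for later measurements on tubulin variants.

Any domain mounted through the helices that regulate it raises the question of which state the mounting favours. It goes wrong when those helices are joined out of step, or are free to slip. With yeast dynein, starting just four residues earlier, at 3015, gives the weak register and detachment at about 0.7 pN. Even your boundaries give only about 1.1 pN without a cross-link, which would make a misleadingly low reference.

Neither problem applies to your protein. Starting at 3019 gives the 85:82 register, the disulfide ties the two helices together, and nothing in your buffer will reduce it. These are the conditions under which a native-stalk fusion reaches full strong binding. Expect roughly 2–3 pN, with the usual dependence on loading rate and pulling direction, and run the experiment as planned.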